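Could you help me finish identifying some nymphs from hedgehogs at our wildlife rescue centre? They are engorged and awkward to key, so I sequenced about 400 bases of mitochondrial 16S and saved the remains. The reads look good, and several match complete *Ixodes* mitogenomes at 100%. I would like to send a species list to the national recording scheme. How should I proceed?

Check those mitogenomes before copying their names, because a wrongly labelled one still scores 100%.

Start by listing the ticks that could occur on your hedgehogs, and find several independently identified 16S sequences for each. Any species missing from the database could be hiding under another name.

Next, build a bootstrapped tree using just your 400-base region from the nymphs, references and mitogenomes. Rely on a hit only if it falls among verified members of its species and the alternatives are represented. Confirm with COI and morphology, and submit anything unresolved as provisional.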